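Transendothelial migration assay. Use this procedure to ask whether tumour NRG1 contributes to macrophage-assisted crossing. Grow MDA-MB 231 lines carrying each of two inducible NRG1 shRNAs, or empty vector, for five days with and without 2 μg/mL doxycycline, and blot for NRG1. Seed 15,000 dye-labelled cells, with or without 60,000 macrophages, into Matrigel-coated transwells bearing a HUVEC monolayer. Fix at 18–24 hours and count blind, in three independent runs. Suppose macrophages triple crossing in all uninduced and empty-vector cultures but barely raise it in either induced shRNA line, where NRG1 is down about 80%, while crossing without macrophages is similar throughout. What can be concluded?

We first need to ask what else changes when we induce knockdown. Doxycycline itself can inhibit metalloproteinases and mitochondrial translation, and any carried over could affect macrophages or endothelium. Would that cancel in our comparison? The empty-vector cells receive the same dose and still show the full threefold boost, so the drug alone cannot explain its loss. Each shRNA line also responds normally when uninduced, which rules out a pre-existing difference between lines.

Next, the empty vector makes no hairpin, so it does not control for off-target silencing or stress from shRNA expression. However, two different sequences would have to hit unintended targets with the same selective result, which is unlikely. General sickness or poor motility severe enough to erase the boost should also reduce crossing without macrophages, and that is unchanged. An shRNA-resistant rescue would add confidence, but our reading does not depend on it.

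We can conclude that tumour-cell NRG1 contributes substantially to macrophage-assisted transendothelial migration of MDA-MB 231 cells in this assay. An 80% reduction removes most of the macrophage effect while sparing basal crossing. Which cell receives the NRG1 signal, and whether the same holds in vivo, remain separate questions.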